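Twenty minutes of capsaicin silences the sensory nerves around a rat's gut arteries, so any dilation lost afterwards is credited to nerves. However, the peptide those nerves release also suppresses nitric oxide, a dilating signal from the vessel lining, and the neural share can be inflated.

S0859, used to block bicarbonate transporters in neurons, can also shut down the GABA-A receptors that carry inhibitory signals. The resulting change in firing may be credited to transport, and washing the drug out cannot expose the mistake.

In both cases, one treatment reaches two processes that feed one measurement. Consider now a bacterial case.

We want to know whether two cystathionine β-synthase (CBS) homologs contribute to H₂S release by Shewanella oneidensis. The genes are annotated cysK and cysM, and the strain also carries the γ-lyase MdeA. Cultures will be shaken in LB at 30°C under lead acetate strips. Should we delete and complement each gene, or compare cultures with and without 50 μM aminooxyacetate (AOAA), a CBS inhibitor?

The second option treats everything a drug changes as the work of one activity. That overstates the activity if another affected process pushes the same way, and can reverse the answer if it pushes against it.

AOAA stands where capsaicin and S0859 stood, and the overlooked process is sulfide consumption. CysK and CysM are cysteine synthases, which use up sulfide and depend on pyridoxal phosphate, the cofactor AOAA attacks. Unlike nitric oxide, they oppose the measured outcome, so subtraction would give a negative "CBS contribution".

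Choose the deletions. In this organism, even in rich medium, AOAA raises H₂S, most likely by inhibiting CysK while MdeA keeps producing. Deleting cysK raises it too, and complementation reverses that rise. Expose 2% lead acetate strips for about 20 hours, keep the controls below saturation, and normalize to cell density. Quantify with methylene blue, and read a rise on deletion as evidence of a sulfide sink.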